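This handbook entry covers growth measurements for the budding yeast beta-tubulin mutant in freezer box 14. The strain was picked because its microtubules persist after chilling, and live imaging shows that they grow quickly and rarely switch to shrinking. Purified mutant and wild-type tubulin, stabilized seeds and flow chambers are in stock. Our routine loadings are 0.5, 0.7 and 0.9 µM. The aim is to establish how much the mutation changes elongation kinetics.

Cold resistance together with rare catastrophes suggests a tubulin that favors assembly. Seeds give usable growth only between a lower limit, where elongation starts, and an upper limit, where tubulin assembles or aggregates in solution. Our routine loadings could all exceed this mutant's upper limit.

1. Check wild type at 0.5, 0.7 and 0.9 µM, because its limits vary with preparation and buffer. Expect little growth below 0.5 µM.

2. Titrate the pure mutant downward, for example through 0.9, 0.7, 0.5, 0.3, 0.2, 0.15 and 0.1 µM. This step matters most, since the mutant may be measurable only where wild type does nothing. If it grows, collect rates at several workable concentrations and go to step 5.

3. If nothing works, combine mutant and wild type at 0.25, 0.35 and 0.45 µM each. Pair these chambers with pure wild type at 0.5, 0.7 and 0.9 µM, so that total tubulin cannot explain a difference.

4. Load 0.45 µM wild type alone. An inert mutant would leave each blend acting like its wild-type half, so growing blends beside a nongrowing control show that the mutant participates.

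5. Spend the remaining chambers on independent repeats. Support for blending is limited to a single mutant, so confirm that it reproduces with ours. If blends also fail, a smaller mutant share is sensible but untested.

6. Fit growth rate against total concentration as v = kC − b. Compare rates at shared totals where available. Otherwise compare k, which reflects the apparent on-rate and needs no overlap. Never choose loadings from b/k, the apparent critical concentration, because this extrapolation can lie far below usable concentrations.

7. Label blend rates as belonging to the blend, since effects need not scale with mutant fraction.

8. If seeds stay bare, consider pelleting a warmed reaction to look for polymer or aggregates. Bare seeds alone establish neither inactivity nor excess assembly.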